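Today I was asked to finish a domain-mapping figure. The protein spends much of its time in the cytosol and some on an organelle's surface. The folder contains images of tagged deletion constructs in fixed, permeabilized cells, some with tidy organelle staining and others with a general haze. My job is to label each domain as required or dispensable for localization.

I can't assign either label yet. Washing out soluble protein can disguise a major targeting loss, even alongside hazy mutants, while processing can also destroy genuine localization. I'll image the constructs live at matched, near-endogenous expression and mask the organelle with an independent marker. For 20–30 cells each, I'll subtract background, calculate 100 × summed organelle fluorescence / summed cell fluorescence, and compare with wild type. Others' findings are inconsistent, so I'll check each construct after processing as well. Until then, every domain is labeled unresolved.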